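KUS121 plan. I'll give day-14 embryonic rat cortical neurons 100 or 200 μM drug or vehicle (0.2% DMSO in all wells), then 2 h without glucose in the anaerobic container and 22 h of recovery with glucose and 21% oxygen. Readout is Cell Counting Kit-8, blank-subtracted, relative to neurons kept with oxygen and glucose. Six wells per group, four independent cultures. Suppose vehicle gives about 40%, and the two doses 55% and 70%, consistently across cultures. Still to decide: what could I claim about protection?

The solvent deserves a brief look, because primary neurons can be sensitive to DMSO. Here it is 0.2% in every well, a level usually tolerated over a day, and it does not rise with the drug dose. Any small toxic or protective effect is shared by all groups, so it cannot plausibly create a 15- or 30-point advantage over vehicle. A vehicle value of 40% also leaves ample room to detect either rescue or harm.

The other question is what the colour represents. Cell Counting Kit-8 measures tetrazolium reduction driven by cellular NAD(P)H, so it reflects both the number of living cells and their metabolism. KUS121 inhibits the ATPase activity of VCP and could alter the signal per cell. To explain the top dose without any extra survival, however, it would need to raise that signal by 75%. The assay does not measure ATP directly, and after 22 hours of recovery much of the acute metabolic disturbance should have resolved into survival or death. A modest metabolic contribution is possible, but it is a less likely explanation for the whole effect. Drug-treated uninjured wells and drug-containing blanks would check this cheaply.

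You could claim that KUS121 gives concentration-dependent protection against oxygen-glucose deprivation and reoxygenation in these rat cortical cultures, measured as metabolic viability at 24 hours. The rise from 40% to 55% and 70% recovers about a quarter and a half of the lost signal, respectively. A live/dead count with a neuronal marker would let you state that as neurons saved. The experiment would not establish the mechanism, lasting survival or benefit when treatment begins after the injury.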